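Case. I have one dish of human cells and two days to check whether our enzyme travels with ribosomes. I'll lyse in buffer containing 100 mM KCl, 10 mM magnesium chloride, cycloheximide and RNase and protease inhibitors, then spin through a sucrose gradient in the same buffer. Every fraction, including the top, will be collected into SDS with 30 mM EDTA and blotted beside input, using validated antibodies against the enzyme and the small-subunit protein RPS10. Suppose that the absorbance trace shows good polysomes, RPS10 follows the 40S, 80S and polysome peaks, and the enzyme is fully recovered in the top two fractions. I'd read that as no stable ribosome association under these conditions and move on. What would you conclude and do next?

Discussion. Let's see whether a bound enzyme could have ended up at the top anyway. The first possibility is that the ribosomes fell apart or the RNA was degraded, but you have good polysomes, and RPS10 follows the peaks where it should. The EDTA made me pause, since it splits ribosomes by taking away magnesium. It only meets the sample after fractionation, though, when it can no longer change where anything sedimented.

Could the buffer have stripped the enzyme off? At 100 mM KCl you are near physiological ionic strength and well below the several hundred millimolar normally used to wash factors from ribosomes. The gradient uses the same buffer, so there is no salt jump on the way down. A rapidly exchanging partner could still fall off during dilution and spinning, and cycloheximide could disfavour one that needs a particular ribosomal state. Neither contradicts your reading, because you are only claiming no stable association under these conditions.

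Then I wonder whether a bound pool could have been lost. It might have pelleted, or been dragged out of the samples when potassium precipitated the dodecyl sulfate. But you recover the enzyme fully against input, and RPS10 is visible in the heavy fractions, so there is no sizeable missing pool to explain. A very small bound share could lie below the blot's sensitivity, as with any negative blot, but nothing you describe hints at one. Mistaken band identity is also unlikely with validated antibodies.

Would another control change the decision? An RNase or EDTA gradient would help if the enzyme ran deep and we needed to know whether ribosomes were carrying it. With everything at the top, there is nothing to shift. Crosslinking would ask about transient contact, which is a different question and would need its own optimisation and more cells.

So I agree with you, and I'm quite confident. Record that the enzyme shows no detectable stable association with ribosomes under these conditions, keep the trace and blots together, and move on.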